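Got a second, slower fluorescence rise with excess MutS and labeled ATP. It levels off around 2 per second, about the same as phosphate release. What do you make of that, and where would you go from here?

The rise probably tracks hydrolysis or a step limiting it. The labeled ADP complex may simply be brighter, or a conformational change may precede fast cleavage. Matching phosphate release cannot separate these.

I would first compare ADP and ATPγS carrying the same label at saturating MutS. An ADP complex matching your final fluorescence suggests the product stays bound, but fits either explanation. A slow rise with ATPγS favors isomerization, provided you confirm negligible hydrolysis during the trace, though its absence proves little. Then acid quench the labeled ATP reaction from about 50 ms to 3 s. Cleavage well ahead of the rise would place the signal after chemistry, while matching rates leave the order open.

Keep the nucleotide, DNA and temperature identical across assays, since mismatched DNA suppresses the hydrolysis burst. Also check for copurified ADP, because its release can limit binding and mimic an isomerization. If present, remove it and repeat.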